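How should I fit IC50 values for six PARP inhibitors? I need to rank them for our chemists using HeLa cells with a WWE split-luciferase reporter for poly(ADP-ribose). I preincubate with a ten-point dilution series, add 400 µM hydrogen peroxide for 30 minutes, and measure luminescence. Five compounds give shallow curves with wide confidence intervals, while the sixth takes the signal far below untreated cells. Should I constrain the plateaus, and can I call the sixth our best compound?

The 400 µM peroxide is what catches my eye. These reporters respond over approximately 12.5–50 µM in a 30-minute treatment, and stronger challenges depress luminescence even with poly(ADP-ribose) present. Your uninhibited control is probably already dimmed, leaving little real response to inhibit. Constraining plateaus cannot recover it, and compound six might simply be interfering with light production. I would repeat the experiment before ranking anything.

First, find the right challenge. Put 5,000–20,000 cells in each well of a 96-well plate, with around eight wells per condition. Include a matched line whose N-terminal fragment bears the nonbinding WWE substitution R163A, preferably with both fragments T2A-linked in each line. Next day, test vehicle and a doubling series from about 3 to 200 µM peroxide. After 30 minutes, exchange the medium for one containing 150 µg/mL D-luciferin, and measure after four minutes.

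For each line, take mean treated signal over mean vehicle signal. Choose a dose where the sensor is still gaining and the mutant remains near one. That may well be 25–50 µM, but the range comes from one osteosarcoma line, so HeLa needs its own titration. An established PARP inhibitor should reduce this response, and a PARG inhibitor should enhance it. If peroxide gives too little response, try methyl methanesulfonate at a few hundred micromolar.

Then rerun all six dilution series on both lines with the chosen challenge. For the sensor, calculate:

Percent response = 100 × (compound plus challenge − vehicle) / (challenge alone − vehicle).

Inspect the mutant at every compound concentration. If it dims along with the sensor, flag that point as interference and do not count it as PARP inhibition. Fit a four-parameter logistic curve only where the remaining points cover the transition, and rank those IC50 values. Compound six earns a place only if it lowers the sensor at concentrations that spare the mutant.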